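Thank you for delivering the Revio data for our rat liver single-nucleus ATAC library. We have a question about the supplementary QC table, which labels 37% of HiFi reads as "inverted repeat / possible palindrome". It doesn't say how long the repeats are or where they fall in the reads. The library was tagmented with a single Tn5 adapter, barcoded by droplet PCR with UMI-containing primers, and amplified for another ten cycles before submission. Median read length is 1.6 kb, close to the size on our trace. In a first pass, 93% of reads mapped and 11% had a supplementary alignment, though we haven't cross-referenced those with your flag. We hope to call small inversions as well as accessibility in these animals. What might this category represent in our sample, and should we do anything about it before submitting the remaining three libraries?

Most of this category probably reflects your library design. With a single Tn5 adapter, each molecule carries the same adapter and primer sequence at both ends in opposite orientations, which is an inverted repeat. In most reads barcoded at both ends, expect the repeat to include the UMI too, probably because the adapters pair during droplet PCR and the strand copies its own barcode and UMI. These are normal products with a single copy of the insert, so keep them. Incomplete ends and detection thresholds could explain why only some reads are flagged. Your expected read length and 11% supplementary rate also argue against 37% being true palindromes.

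To confirm, trim both ends through the Tn5 mosaic end, then align a few thousand flagged and unflagged reads against their own reverse complements. Repeats that disappear with trimming are harmless. True foldbacks, from hairpin priming within the insert during PCR or a missed SMRTbell adapter, extend into the insert and align twice to the same locus on opposite strands. Cross-referencing the flag with those alignments will give you their frequency.

If foldbacks are only a few percent, submit the other three libraries unchanged. If they are common, send us example read IDs so we can check adapter calling, and if PCR proves responsible, reamplify retained droplet product with fewer cycles.

For inversion calling, use trimmed, deduplicated reads and exclude foldbacks, but don't filter on the flag or on supplementary alignments alone, as you would lose real events. Require matching breakpoints in several nuclei, ideally with reads spanning both junctions, and expect sensitivity mainly around accessible regions.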